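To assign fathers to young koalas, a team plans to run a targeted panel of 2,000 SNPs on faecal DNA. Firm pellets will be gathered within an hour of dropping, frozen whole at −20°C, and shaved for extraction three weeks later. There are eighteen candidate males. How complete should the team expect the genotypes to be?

Model answer: The wanted material is a thin coat on a mass of something else, and it is to be recovered by cutting. A blade probably misses some of such a coat while bringing along bulk that interferes with the assay.

Here the coat is koala cells, and the bulk is digested leaf with its inhibitors. That explanation is unproven, but frozen, shaved pellets are known to genotype poorly even when collected fresh. Expect roughly two thirds of loci to go uncalled, so a youngster and a male might be comparable at only about an eighth of the panel, and at far fewer loci where either sample is especially poor.

The team should wash before freezing, which cuts the loss to about one locus in six. At collection, shake each pellet, without breaking it, in the kit's starting volume of lysis buffer (800 µL of CD1 for PowerFecal Pro). Remove the pellet, freeze the wash promptly at −20°C, and extract from the liquid alone within a month.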